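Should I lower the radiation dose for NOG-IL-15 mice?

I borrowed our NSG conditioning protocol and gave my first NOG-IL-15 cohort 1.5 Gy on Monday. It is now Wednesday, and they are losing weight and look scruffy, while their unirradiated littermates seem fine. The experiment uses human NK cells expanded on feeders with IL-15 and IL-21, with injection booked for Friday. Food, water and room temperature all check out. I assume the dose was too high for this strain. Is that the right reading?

Yes, radiation is the likely explanation. This model does have another source of early weight loss, which is the transfer of highly activated, expanded NK cells. That appears 24–48 hours after injection, varies with the donor and comes with human IFN-γ in the plasma. It is the reason for washing such cells and giving them two to four final days without cytokines.

Your injection is not until Friday, however, so the cells cannot have caused what you see. Changing their culture will do nothing for these animals' present condition.

NOG-IL-15 mice handle 1.5 Gy poorly, although NSG-IL-15 mice tolerate it. Call your veterinary staff today, provide the supportive care they recommend, weigh at least daily and follow your approved humane endpoints. Do not inject animals that are unwell.

Verify the irradiator's dosimetry, then start the next cohort at 0.9 Gy. Keep the four-day gap before transfer, which is workable though not a proven optimum. Weigh through that gap to confirm that the lower dose is tolerated before any cells go in.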